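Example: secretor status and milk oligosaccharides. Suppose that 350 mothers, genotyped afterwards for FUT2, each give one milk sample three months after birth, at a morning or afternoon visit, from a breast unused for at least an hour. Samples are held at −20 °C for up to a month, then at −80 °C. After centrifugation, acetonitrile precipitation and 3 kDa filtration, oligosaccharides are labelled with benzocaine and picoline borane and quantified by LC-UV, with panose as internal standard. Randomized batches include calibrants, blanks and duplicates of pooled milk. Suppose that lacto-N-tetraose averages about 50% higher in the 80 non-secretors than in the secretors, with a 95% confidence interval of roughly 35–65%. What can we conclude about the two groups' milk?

At three months after birth, non-secretors' milk contains more lacto-N-tetraose on average, about one and a half times the concentration in secretors' milk. The interval puts the plausible excess at roughly one third to two thirds, although individual mothers in the two groups may overlap.

The direction fits the biochemistry. The FUT2 enzyme adds an α1,2-linked fucose to lacto-N-tetraose, making lacto-N-fucopentaose I. Non-secretors lack this activity, so more of the precursor remains. They also make almost no 2′-fucosyllactose, which may leave more lactose acceptor available to other routes.

Could the mixture of morning and afternoon visits, or differing intervals since the last feed, have produced the gap? Timing would need to have a large effect on lacto-N-tetraose and also differ systematically between the groups. Genotypes were determined afterwards, so they could not have guided scheduling, and there is no apparent reason for FUT2 status to affect when a mother attends or feeds. Across 80 and 270 mothers, timing differences should largely balance, adding some scatter that the confidence interval already includes. Stage of lactation, which has a much stronger influence on oligosaccharides, is the same for everyone.

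Both groups also share the same storage and preparation, while the internal standard and randomized batches guard against differences in recovery and instrument drift. The result can be reported as a real difference in lacto-N-tetraose concentration associated with secretor status.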